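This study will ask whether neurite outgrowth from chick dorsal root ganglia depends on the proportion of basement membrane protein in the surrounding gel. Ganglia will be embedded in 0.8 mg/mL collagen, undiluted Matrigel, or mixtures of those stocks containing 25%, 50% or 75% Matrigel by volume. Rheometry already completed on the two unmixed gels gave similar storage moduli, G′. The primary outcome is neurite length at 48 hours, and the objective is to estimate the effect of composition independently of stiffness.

The natural first analysis would regress neurite length on Matrigel percentage and treat stiffness as controlled. We will not assume that control. Each network is diluted by the other, and a twofold dilution of collagen costs roughly four- to eightfold in G′. With fibril connections also being lost, we anticipate that stiffness will be maintained at 25% Matrigel but lie below both unmixed gels at 50% and 75%. This expectation has a slender evidence base, and our collagen source and Matrigel lot may alter the dip's depth and position.

1. We will tabulate the mixtures by final collagen content, which is 0.6, 0.4 and 0.2 mg/mL.

2. We will compute the modulus expected from dilution alone, G′(f) = Gc(1−f)^a + Ge·f^b. Here f is the Matrigel fraction, Gc and Ge are the unmixed collagen and Matrigel moduli, and a and b come from log-log fits to their respective dilution series. Placeholder exponents of two imply losing half the stiffness at 50%. This unvalidated reference may exaggerate the loss at 25%.

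3. All five formulations will be measured at least in triplicate, using the Matrigel lot reserved for culture. After 30 minutes of polymerisation on the rheometer at 37 °C, G′ will be taken at 1 Hz and 1% strain. Comparison with the unmixed gels will identify softening. Values above or below the calculated reference will suggest reinforcement or interference, respectively.

4. Fibril length and branching will be scored by confocal reflection against collagen diluted equally in buffer. Pure Matrigel should show no fibrils.

5. Neurite length will be reported beside measured G′. Differences in softened gels will be labelled confounded, because ligands, stiffness and connectivity all differ.

6. If the conclusion depends on those gels, we will repeat the series at fixed final collagen concentration using a stronger stock. We will also repeat the rheometry, as added Matrigel could then stiffen the gels.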